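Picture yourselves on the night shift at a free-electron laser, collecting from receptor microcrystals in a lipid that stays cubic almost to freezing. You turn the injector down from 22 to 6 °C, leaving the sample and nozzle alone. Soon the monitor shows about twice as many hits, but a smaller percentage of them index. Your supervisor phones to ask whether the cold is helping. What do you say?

Look at the stream with the beam on. Warm lipid breaks off regularly, but cold, stiff lipid can come out wider and bunch into lumps. Each pulse then crosses more material, giving more hits and more overlapping patterns, which index poorly. That falling percentage can therefore mislead you. Multiply hit fraction by indexed fraction: twice the hits, indexing four-fifths as well, means 1.6 times the usable frames. The evidence here is slender, so compare average stream widths and look for overlaps yourselves. If the product rose and resolution held, stay cold.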